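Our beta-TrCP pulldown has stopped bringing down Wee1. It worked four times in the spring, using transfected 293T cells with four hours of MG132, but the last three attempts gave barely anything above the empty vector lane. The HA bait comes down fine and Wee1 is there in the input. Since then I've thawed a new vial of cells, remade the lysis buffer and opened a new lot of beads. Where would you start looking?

I'd start with the remade lysis buffer. Beta-TrCP recognizes phosphorylated Wee1, so missing or weak phosphatase inhibitors would abolish binding while leaving bait and input looking normal. In order of likelihood:

1. The degron is being dephosphorylated, or the buffer is too harsh. Make 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and 1 mM EDTA, freshly adding protease inhibitors, 50 mM NaF, 20 mM beta-glycerophosphate and, ideally, 100 nM okadaic acid. Vanadate alone won't protect phosphoserines. Keep inhibitors in the washes.

2. The new cells make less phosphorylated Wee1. Harvest at 70 to 80% confluence so they're still cycling, and test for mycoplasma.

3. The MG132 has deteriorated since spring. Use fresh stock at 10 to 20 µM and check that ubiquitin conjugates accumulate.

The beads are unlikely to be responsible, since the bait comes down.

For the next attempt, treat with fresh MG132 and split one pellet between your current buffer and the fresh recipe. Rescue in the fresh buffer alone identifies the buffer, while rescue in both points to MG132. Probe for beta-catenin too, as an independent substrate. If only Wee1 stays missing, enrich for mitotic cells with overnight nocodazole at 100 ng/mL. If both are missing, thaw a vial from the spring batch and verify the bait plasmid.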